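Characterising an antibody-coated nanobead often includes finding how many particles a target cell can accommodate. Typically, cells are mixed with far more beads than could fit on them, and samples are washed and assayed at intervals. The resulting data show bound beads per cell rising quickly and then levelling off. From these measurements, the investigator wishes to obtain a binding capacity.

Incubate the cells repeatedly with fresh beads, and take capacity to be the load that further rounds cannot raise. Fitting b(t) = A(1 − exp(−kt)) to a single incubation can give an A that is two- to threefold too low, however good the fit. One proposed reason is that only a small share of beads bind readily, so the useful supply ends while most particles remain free.

For each round, combine a million cells in 100 µL of cold PBS containing BSA with 70,000–200,000 beads per cell. Hold for 30 minutes at 4°C, mixing gently every 10 minutes, then centrifuge at 300 × g for 10 minutes and discard the supernatant. Assay parallel samples, washed twice, after one to five rounds. Three is a reasonable default.

Antigen-negative controls reveal accumulating nonspecific binding. Since the procedure rests on limited evidence, it should also be compared with one incubation matched for total dose and time. Any single-incubation result is properly reported as an apparent plateau, together with its dose.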